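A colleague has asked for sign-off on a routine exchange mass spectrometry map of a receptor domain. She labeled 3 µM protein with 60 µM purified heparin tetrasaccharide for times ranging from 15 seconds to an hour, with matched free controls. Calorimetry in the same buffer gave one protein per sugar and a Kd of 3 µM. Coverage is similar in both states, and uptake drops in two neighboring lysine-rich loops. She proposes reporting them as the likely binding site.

Her design is appropriate, and she should proceed. A twentyfold excess would deserve scrutiny with full-length heparin, where several proteins can assemble along a chain, producing protection far from the site and poor digests. In that setting, a titration beginning around five proteins to each chain is worth trying, although its record across laboratories is mixed and users should confirm it with their own labeled samples.

She used a tetrasaccharide that binds one protein, so that kind of assembly is not at issue. Ligand excess is what her affinity requires. With roughly 57 µM sugar unbound, occupancy is 57 / (57 + 3), or 95%. Cutting the sugar to a fifth of the protein concentration would leave only about a tenth of the domain bound and could hide the footprint.

She can finish the standard analysis by subtracting free from bound uptake, judging differences against replicate scatter and placing them on the structure. The adjacent basic loops are a reasonable candidate site, and substituting their lysines would test the assignment.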